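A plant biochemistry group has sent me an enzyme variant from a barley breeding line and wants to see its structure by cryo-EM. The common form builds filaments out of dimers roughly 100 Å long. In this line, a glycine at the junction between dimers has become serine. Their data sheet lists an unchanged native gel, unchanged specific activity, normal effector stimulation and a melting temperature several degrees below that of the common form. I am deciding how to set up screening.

A native gel records whatever holds together during electrophoresis, and a rate assay sums every working active site, whether polymerized or free. Both could therefore look normal for a protein that freezes almost entirely as dimers, which a filament tracer would ignore.

I give more weight to the glycine's location and the negative ΔTm, meaning variant minus common form. The lower melting point might only reflect a looser domain, but together with an altered junction it tells me to start with single particles.

I will pick blobs sized for the 100 Å dimer, extract in a 150–200 Å box, and run a larger pick for tetramers, all without helical symmetry. If raw images or reference-free classes reveal filaments, I will add tracing. The common form goes on grids at equal concentration in the same buffer, so that I can interpret an absence. The effector gets a solubility test and its own screen.

I am extrapolating from sparse evidence on a human enzyme, and these grids will not establish what happens inside barley cells.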